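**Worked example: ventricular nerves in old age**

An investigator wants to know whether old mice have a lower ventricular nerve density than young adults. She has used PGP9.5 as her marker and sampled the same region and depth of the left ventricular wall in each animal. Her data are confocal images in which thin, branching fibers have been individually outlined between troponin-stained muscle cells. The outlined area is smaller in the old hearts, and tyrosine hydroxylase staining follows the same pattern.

PGP9.5 misleads when signal from muscle and nerve is pooled, as in a homogenate blot or a whole-field intensity reading. Cardiomyocytes appear to make most of this protein even in healthy mouse ventricle, and they increase their output after infarction. Here, however, the measurements come from resolved fibers lying between the muscle cells, so myocyte protein does not enter the total.

The usual analysis therefore applies. Divide outlined fiber area by myocardial area, average within each heart, and compare the age groups. A lower value can be read as lower nerve density.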